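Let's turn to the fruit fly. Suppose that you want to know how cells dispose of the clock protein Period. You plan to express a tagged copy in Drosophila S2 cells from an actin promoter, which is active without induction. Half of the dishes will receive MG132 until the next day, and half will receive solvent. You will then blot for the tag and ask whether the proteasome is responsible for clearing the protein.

The customary move is to compare the two lanes and credit any difference to degradation, and its flaw is the assumption that the drug leaves production alone. We know of a system where that assumption fails. Give chicken LMH cells 50 µM MG132 for 24 hours, and their CMV-driven serum amyloid A loses both mRNA and protein. The mutant form drops severalfold inside the cells, just when you would expect it to pile up. The cause of the mRNA loss is unresolved, and it hasn't been shown to carry over to flies or actin promoters. So we begin by checking our own dishes.

Above all, measure the tagged Period transcript for every lane you intend to run, solvent included. Split each harvest, extract RNA from one portion, digest it with DNase and perform RT-qPCR with primers specific to the construct. Put equal amounts of RNA into each reaction and look at the reference gene's raw Ct. Why raw? If both transcripts halve, their ratio doesn't move. And don't let a steady cellular gene reassure you, because it can't speak for the transgene.

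Next, count the living cells, and probe the protein portion for polyubiquitin as well as the tag. You now know whether the culture was healthy and whether the proteasome was blocked.

Suppose that message or survival has slipped. Your first attempt should be gentler, around 1–10 µM for 2–8 hours. You might also try the more selective epoxomicin. Neither is an assured cure, so repeat the measurements each time.

Now you may look at your band. If the block worked, the cells are well and the transcript is level, interpret it in the ordinary way. If the transcript sinks with the protein, draw no conclusion about the proteasome from that lane, and follow existing Period through a short chase.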